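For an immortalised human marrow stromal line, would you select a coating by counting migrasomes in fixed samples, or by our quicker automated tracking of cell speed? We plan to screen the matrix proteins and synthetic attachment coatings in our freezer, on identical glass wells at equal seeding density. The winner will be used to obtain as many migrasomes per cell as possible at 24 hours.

Unequal crowding often spoils screens like this, but you are matching the seeding density. The risk lies in letting an upstream activity substitute for the final output. When output can bypass that activity, the screen gives no credit for the bypass and may discard its best candidate. Tracking would reward only locomotion. If your line makes migrasomes while sitting still, a productive coating could finish last, and you would never examine it again.

Primary human marrow stromal cells do exactly that, leaving migrasomes behind as their borders retract. On poly-L-lysine they carry more at 24 hours than on fibronectin, collagen IV or laminins, and those migrasomes appear to come mostly from stationary cells. Stronger fibre attachment is the probable explanation. An immortalised line could behave differently, which is another reason to measure directly.

Count the migrasomes, and include poly-L-lysine and fibronectin at 5 µg/cm² each. The concentration in µg/mL is five times the wetted area in cm², divided by the volume in mL. Fix at 24 hours, stain with wheat germ agglutinin, and inspect the full circumference of over 50 cells per coating. Pick the coating whose median count stays highest through three independent experiments.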